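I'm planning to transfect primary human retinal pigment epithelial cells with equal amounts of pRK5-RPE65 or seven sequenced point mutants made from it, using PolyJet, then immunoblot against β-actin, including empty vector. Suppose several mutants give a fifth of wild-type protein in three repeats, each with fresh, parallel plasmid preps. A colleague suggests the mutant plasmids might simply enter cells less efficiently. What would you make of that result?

A cell in this experiment first meets particles of DNA condensed with cationic polymer. Over the next few hours it takes them into endosomes, from which a small fraction escapes and reaches the nucleus. These steps depend on particle size and charge, DNA topology and purity, and the condition of the cell. A point substitution in a plasmid several kilobases long changes essentially none of them.

Unequal delivery would therefore have to come from the preparations, through endotoxin, nicking or mismeasured concentration. Primary cells can be sensitive to these, and one poor preparation could give one weak lane. To explain this result, however, a fivefold penalty would have to fall on the same mutants, while sparing wild type, across three fresh, parallel preparations. That is very unlikely, even though β-actin reports only loading and cannot itself verify delivery.

Once in the nucleus, each plasmid drives transcription from the same promoter and yields a message with the same untranslated regions. An occasional substitution might affect RNA stability or translation, but fivefold effects in several mutants would be unusual. The first point at which the cell is likely to treat them very differently comes as the protein folds. A destabilised chain is held by chaperones and then degraded or aggregated. At harvest, aggregates could be lost if a mild lysate is cleared, which matters for the mechanism and is avoided by lysing whole cells in SDS.

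The result is best read as a real, mutation-dependent fall in steady-state RPE65 to about a fifth of wild type, assuming the substitutions lie outside the antibody's epitope. Poorer plasmid entry is not a credible explanation, and the comparison can proceed as planned. Misfolding followed by faster degradation is the likeliest cause, although claiming a shorter half-life would require a chase experiment.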